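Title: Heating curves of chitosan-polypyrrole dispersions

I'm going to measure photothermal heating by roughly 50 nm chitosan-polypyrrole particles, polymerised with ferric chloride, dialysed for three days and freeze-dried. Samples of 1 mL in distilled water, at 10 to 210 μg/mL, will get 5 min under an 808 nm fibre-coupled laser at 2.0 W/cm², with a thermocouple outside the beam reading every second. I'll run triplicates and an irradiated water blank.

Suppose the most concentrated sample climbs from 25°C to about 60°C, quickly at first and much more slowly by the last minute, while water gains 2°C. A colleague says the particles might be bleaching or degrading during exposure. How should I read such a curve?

A sample absorbing constant power does not warm at a constant rate. At first it is at room temperature and nearly all the absorbed energy raises its temperature. As it warms, it loses more heat to the container and air, and the curve bends towards a plateau where loss equals input. For 1 mL in a small vessel, the time constant is typically a few minutes, so marked slowing by the fifth minute is expected. Evaporation adds to the loss near 60°C.

The size of the rise is also reasonable. Warming 1 mL of water by 35°C takes about 150 J, or an average of roughly 0.5 W over five minutes, before losses. A dark dispersion can readily absorb that from a 2 W/cm² beam covering a good fraction of a square centimetre. The blank shows that water and vessel contribute little, and the thermocouple is not being heated directly by the beam.

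Could bleaching contribute to the bend? The particles would have to lose a substantial part of their 808 nm absorbance within minutes. That happens with small organic dyes such as indocyanine green, but polypyrrole is a robust conjugated polymer that rapidly sheds its excitation as heat. At this continuous irradiance, 50 nm particles stay essentially at the temperature of the surrounding water, and a few minutes at up to 60°C is mild for both polypyrrole and chitosan. Neither the material nor the curve gives reason to suspect appreciable degradation.

Read the curve as strong photothermal heating approaching thermal balance. Report a rise of about 35°C in five minutes against 2°C for water, with triplicate variation, volume, irradiance and spot size. Expect slower heating at lower concentrations, and diminishing gains at the top of the range as the sample absorbs most of the beam.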